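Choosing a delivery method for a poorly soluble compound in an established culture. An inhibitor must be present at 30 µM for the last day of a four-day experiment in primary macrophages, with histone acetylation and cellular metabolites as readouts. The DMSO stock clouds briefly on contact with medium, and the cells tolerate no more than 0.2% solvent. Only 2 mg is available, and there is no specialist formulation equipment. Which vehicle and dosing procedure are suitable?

Keep DMSO, using a 30 mM stock for 0.1% final solvent, or 15 mM for 0.2% if necessary. At a molecular weight of 400, 2 mg makes about 167 µL at 30 mM. Dissolve it in the vial and freeze aliquots.

Brief clouding usually reflects local supersaturation. Withdraw half the well's medium, keep it warm, add the stock while mixing rapidly, and return it. Avoid fresh medium, because refeeding shifts both metabolites and acetylation. Treat vehicle controls identically.

First, check 30 µM in cell-free spent medium for crystals under the microscope, immediately and after 24 hours. If they appear, try premixing with hydroxypropyl-beta-cyclodextrin at about 0.1% final. It needs its own control, since it can extract macrophage cholesterol.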